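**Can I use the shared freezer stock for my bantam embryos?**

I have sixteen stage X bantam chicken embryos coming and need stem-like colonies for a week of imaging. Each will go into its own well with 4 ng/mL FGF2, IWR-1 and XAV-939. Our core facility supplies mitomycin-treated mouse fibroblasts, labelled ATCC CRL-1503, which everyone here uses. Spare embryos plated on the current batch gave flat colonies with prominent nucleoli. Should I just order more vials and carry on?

**Best answer**

Go ahead and order them. The time to worry is when a vial of "mouse fibroblasts" holds primary embryonic fibroblasts. In your medium, those let most chicken blastoderm cells differentiate, even with both WNT inhibitors present. CRL-1503 is the catalogue number for the STO line, though, so you already have the feeder that supports colonies from most embryos. Ask for the same batch, leave your medium as it is, and plate as planned. A week of imaging should fit within the several passages these cultures usually last.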